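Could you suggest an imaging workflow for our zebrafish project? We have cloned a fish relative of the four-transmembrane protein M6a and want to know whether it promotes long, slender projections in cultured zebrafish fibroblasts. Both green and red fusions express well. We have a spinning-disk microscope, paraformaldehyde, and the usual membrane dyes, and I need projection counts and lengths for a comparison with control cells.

Most people would fix everything and trace DiI-C18. However, DiI can miss stretches of thin induced tubules, making an active protein look weak. Whether yours behaves this way needs checking against its tag.

Trace your red fusion directly, giving controls the same tag on a surface membrane protein that does not tubulate. If you want a counterstain, try NBD-C6-sphingomyelin for better tip labeling, and confirm that it matches the red traces.

First, though, record red-channel numbers and lengths in both groups alive, then fixed. Should fixation reduce either, collect your data from living cells.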